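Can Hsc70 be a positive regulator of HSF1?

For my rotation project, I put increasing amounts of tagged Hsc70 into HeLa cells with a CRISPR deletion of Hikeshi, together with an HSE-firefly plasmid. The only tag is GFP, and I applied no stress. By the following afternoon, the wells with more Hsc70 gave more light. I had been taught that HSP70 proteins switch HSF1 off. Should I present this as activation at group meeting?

Calling this activation would credit HSF1 with a change that may be happening to luciferase. Your cells lack Hsc70's nuclear carrier, and overexpression is no substitute for it. Most of your fusion is separated from HSF1 but free to assist the unstable firefly enzyme in the cytosol. Longer enzyme survival could explain your curve, although that mechanism is unverified and the evidence does not extend beyond one knockout cell type.

The decisive experiment is to repeat the titration with a classical nuclear localization signal on Hsc70, which should send the curve downward. Compare it with untargeted and export-tagged versions, look at where the GFP goes, and include Hikeshi rescue. Express each reading relative to parallel wells with the same chaperone dose and the same luciferase driven constitutively.

To explain your existing curve, expose constitutive cytoplasmic and nuclear luciferase wells to 25 μg/ml cycloheximide for two hours and divide by untreated readings. Then run qPCR for HSPA1A and HSPH1, checking them against HSF1 knockdown. Greater retention with unchanged RNA favors stabilization. Propose activation only if the RNA rises too.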